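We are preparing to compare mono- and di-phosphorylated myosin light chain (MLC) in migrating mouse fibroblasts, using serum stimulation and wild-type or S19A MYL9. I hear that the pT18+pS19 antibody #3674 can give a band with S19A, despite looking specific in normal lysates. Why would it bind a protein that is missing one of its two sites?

S19A still takes a phosphate at T18. For human MYL12B in thrombin-stimulated porcine endothelial cells, that is enough for #3674 to bind on fixed membranes probed with enhancer. Perhaps the antibody mostly reads pT18 and looks specific because native MLC seldom carries that phosphate alone, or perhaps the replacement alanine lets it bind.

With your cells, isoform and stimulus, treat the band as something to anticipate and test.

Prepare serum-stimulated wild-type, S19A, T18A/S19A and vector lysates. Run them on ordinary gels and on Phos-tag gels, which resolve zero, one and two phosphates from bottom to top. An ordinary gel alone merges these forms. Probe matching membranes with #3674 and for total MLC, using the vector lane to recognize endogenous bands.

If S19A is blank with #3674, call the antibody specific on your blots only once the total-MLC Phos-tag blot shows that the mutant was phosphorylated. If it gives a one-phosphate signal that the double mutant lacks, put that signal in your mono-phosphorylated category as pT18.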